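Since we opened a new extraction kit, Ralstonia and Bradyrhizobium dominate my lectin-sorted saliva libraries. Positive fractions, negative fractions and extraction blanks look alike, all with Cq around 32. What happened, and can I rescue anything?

The new kit is almost certainly contributing bacterial DNA. Ralstonia and Bradyrhizobium are classic reagent contaminants, and matching profiles and Cqs mean your fractions contain little template above that background.

Check your older runs. If blanks used to come up later, contamination has increased. If samples used to come up much earlier, the new kit is also recovering less DNA. To confirm, extract blanks and a diluted mock community with this kit and another lot, alongside a PCR water control and sheath fluid.

The existing libraries probably can't support an enrichment analysis, and neither decontam nor deeper sequencing will recover a missing signal. What you can rescue depends on what's left:

- Spare sorted cells are your best option, extracted with a lot you've tested.
- Stored saliva can be sorted again, provided the cells are intact and still stain.
- Existing reads may contain oral taxa, such as Streptococcus or Veillonella, well above blank levels, but treat these only as leads.

Leftover DNA carries the same contamination, so reamplifying won't help.

Next time, aim for around a million events per fraction, elute in 20 to 30 µl, and take care with the invisible pellets. Run 16S qPCR before making libraries, looking for samples at least five cycles ahead of blanks. Send the supplier your blank results and lot number, and ask for a replacement.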